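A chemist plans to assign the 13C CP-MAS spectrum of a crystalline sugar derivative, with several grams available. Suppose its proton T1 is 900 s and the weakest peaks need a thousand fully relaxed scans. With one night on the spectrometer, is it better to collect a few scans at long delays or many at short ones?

After delay d, recovered signal is proportional to 1 − exp(−d/T1). Averaging for time t gives signal-to-noise proportional to [1 − exp(−d/T1)]√(t/d), which peaks near d = 1.3 T1. The time required therefore scales with T1, and neither schedule suffices.

Dry milling with 1.6 mol% anhydrous CuCl2 (30 Hz, 30 minutes) can shorten T1 a thousandfold. The scant evidence concerns benzamide:nicotinamide, so this sugar might respond less or change form. Mill spare portions with and without copper, since milling alone may suffice. Adopt one only if T1 falls enough while diffraction pattern and resolution survive; otherwise, book longer.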